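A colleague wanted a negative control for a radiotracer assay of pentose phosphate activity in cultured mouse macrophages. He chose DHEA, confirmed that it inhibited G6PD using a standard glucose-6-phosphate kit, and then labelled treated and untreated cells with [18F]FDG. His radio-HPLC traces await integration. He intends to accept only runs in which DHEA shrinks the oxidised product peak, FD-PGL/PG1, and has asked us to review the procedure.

The kit contained the natural substrate, whereas the macrophages received a fluorinated one. Inhibition of the first reaction does not establish even the direction of the second. DHEA can raise both FD-PGL/PG1 and tracer uptake, so his acceptance rule could discard sound runs. Switching to G6PDi-1 would not rescue it, because that drug can do the same.

He should drop the rule and assay lysates with glucose-6-phosphate and FDG-6-phosphate separately, each with and without DHEA. Suitable starting conditions are 30 mM substrate and 0.6 mM NADP+, read at 340 nm.

Above all, he should silence G6PD and hexose-6-phosphate dehydrogenase (H6PD) in separate cultures, blot for both at around 72 hours, and repeat the labelling. Losing G6PD may remove much of the peak, while losing H6PD may barely affect it. A knockdown that demonstrably lowers the peak would give him a defensible control.

The evidence is limited to cancer cells, and laboratories disagree, so he needs to establish each response in his own macrophages.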